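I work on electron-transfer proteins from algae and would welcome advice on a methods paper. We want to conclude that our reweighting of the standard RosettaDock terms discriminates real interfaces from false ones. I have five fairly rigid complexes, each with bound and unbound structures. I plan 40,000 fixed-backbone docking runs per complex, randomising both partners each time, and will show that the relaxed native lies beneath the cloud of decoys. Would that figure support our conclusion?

The usual test sets a relaxed native against random-start decoys, and its flaw is that only the decoys have to find their funnels. In this kind of docking, false funnels deeper than the native can go almost unsampled even with over 100,000 decoys. Bad weights could give you exactly the figure you hope for.

Here is what I would do before claiming a pass.

First, search with ReplicaDock, which reaches lower refined energies for a cost like that of a large conventional run. The advantage belongs to the complete protocol, so keep every part. You need four low-resolution trajectories of five million unbiased Monte Carlo steps, at three temperatures ranging from bound to unbound behaviour, with exchange near 25%. Try swaps and store poses at 1,000-step intervals. Apply an encounter constraint with an 8 Å gap, and give two trajectories a contact-reward cap of −10 Rosetta units.

Second, throw out just the hottest level and anything with interchain_cen above 10. Refine the other 36,000 or so with your weights. If search time is scarce, substitute the best 36,000 of 54,000 ZDOCK poses. That takes about 1% of the search cost, with refinement still to pay for, and generally gives higher energies and slightly fewer funnels.

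Third, align your unbound monomers onto each known complex and run 1,000 refinements with the very same settings. Draw both sets on one plot of interface energy versus interface RMSD.

Fourth, wherever a populated false funnel dips below the native, repeat the comparison with bound backbones and matched refinement effort, so that you do not blame the weights for a handicapped native. Any target where random starts already clearly beat the native can skip to this stage.

Finally, give each complex a verdict. It fails if a clearly deeper funnel survives. It passes if the native remains lowest on unbound backbones and independent trajectories sharing a cap setting fill the same regions, and that pass is provisional because either search can overlook basins. Anything else is inconclusive. Build the paper around those verdicts and the overlaid plots.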